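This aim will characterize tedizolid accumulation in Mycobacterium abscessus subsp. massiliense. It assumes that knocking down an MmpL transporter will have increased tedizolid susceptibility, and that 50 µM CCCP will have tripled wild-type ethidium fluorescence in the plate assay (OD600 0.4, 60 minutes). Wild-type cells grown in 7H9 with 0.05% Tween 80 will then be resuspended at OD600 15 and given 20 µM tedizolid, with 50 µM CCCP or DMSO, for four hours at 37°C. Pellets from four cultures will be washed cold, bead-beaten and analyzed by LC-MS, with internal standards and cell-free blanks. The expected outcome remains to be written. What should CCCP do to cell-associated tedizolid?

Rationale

The conventional expectation is that CCCP collapses the proton gradient, stops MmpL-mediated export and raises cell-associated tedizolid. The knockdown result would fit that, although an MmpL defect can also sensitize cells by altering the envelope. Even granting direct efflux, the prediction requires that CCCP actually de-energizes the cells in the accumulation assay.

Two features of the measurement could hide a rise. Tedizolid can leak out during washing, but cold handling slows that loss and both arms share it. Uptake by a dense suspension could also exhaust the drug, but cells occupy only around one or two percent of this volume, so they would have to concentrate it dozens of times before supply became limiting. Neither is likely to erase a large effect.

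The transfer of the CCCP dose is harder to defend. Its activity will have been shown at OD600 0.4, whereas accumulation is measured at OD600 15, with about 38 times less CCCP supplied per cell. A protonophore acts from within the membrane, and this one is lipophilic. The dense suspension holds several milligrams of dry biomass per millilitre, much of it waxy envelope that can absorb CCCP away from the inner membrane. The free concentration could therefore fall severalfold despite the identical nominal dose. Incubation is also four times longer, allowing far more cells far more time to inactivate or expel the compound and restore their gradient. Oxygen limitation at this density would not rescue the contrast, because it would weaken efflux in the DMSO arm as well.

The expected outcome is therefore little or no increase in cell-associated tedizolid with CCCP, well short of the threefold ethidium response. Confidence is moderate, since the extent of sequestration is unknown. A flat result would not exclude tedizolid efflux. Before samples are committed to LC-MS, membrane depolarization should be checked once at OD600 15 after four hours of treatment, with the CCCP dose adjusted if the cells remain energized.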